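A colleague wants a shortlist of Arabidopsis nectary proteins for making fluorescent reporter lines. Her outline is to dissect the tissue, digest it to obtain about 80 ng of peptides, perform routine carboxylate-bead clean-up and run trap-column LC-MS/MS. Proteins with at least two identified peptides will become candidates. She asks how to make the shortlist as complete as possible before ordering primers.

Change the clean-up first. At this input, the plain bead procedure loses peptide identifications, which can push candidates below her threshold. Adding mixed polyethylene glycol beforehand yields more identifications than even unprocessed digest, with hydrophobic peptides benefiting most.

She should blend equal parts PEG 200, 400, 600, 3000, 4000 and 8000, then clean spare 80 ng portions containing 0, 0.01 and 0.1%. After comparing these with unprocessed digest, using matched vial additives, she should build the shortlist using the lowest dose that gives the full gain without widening peaks.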